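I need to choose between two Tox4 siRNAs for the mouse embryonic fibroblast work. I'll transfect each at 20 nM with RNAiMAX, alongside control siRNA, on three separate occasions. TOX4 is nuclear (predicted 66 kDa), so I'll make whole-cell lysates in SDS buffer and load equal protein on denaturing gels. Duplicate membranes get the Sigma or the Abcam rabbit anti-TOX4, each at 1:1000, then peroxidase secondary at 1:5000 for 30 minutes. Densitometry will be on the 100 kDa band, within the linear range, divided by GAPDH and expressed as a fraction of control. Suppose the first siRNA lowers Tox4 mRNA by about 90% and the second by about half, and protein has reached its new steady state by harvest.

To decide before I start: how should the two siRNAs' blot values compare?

Let's follow TOX4 through the cell. Once the siRNA cuts its message, synthesis falls, and existing protein is degraded or diluted by division. A long-lived pool could hide the difference at an early harvest, but we've stipulated a new steady state. Protein should then roughly follow mRNA, barring strong feedback that we have no reason to expect. At harvest, SDS stops turnover and releases nuclear protein, so we aren't leaving TOX4 behind on chromatin.

Next we ask whether a 66 kDa protein can be our 100 kDa band. It can, because acidic and proline-rich proteins often migrate slowly in SDS gels, and TOX4 has that kind of composition. An unrelated band would stay put with both siRNAs, whereas loss with two sequences, seen by both antibodies, would confirm its identity. Background would have to be substantial to obscure a roughly fivefold difference.

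So we expect the first siRNA to give the lower value, roughly 0.1 of control against roughly 0.5 for the second, with either antibody. Faint background may lift the lower figure a little. We'd choose the first for depth of knockdown and keep the second as an independent, weaker check.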